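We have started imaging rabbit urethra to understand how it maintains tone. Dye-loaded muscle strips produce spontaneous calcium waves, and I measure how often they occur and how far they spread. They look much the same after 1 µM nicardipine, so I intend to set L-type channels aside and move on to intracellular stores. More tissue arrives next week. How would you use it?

Keep L-type channels in play. Nicardipine can spare Cav1.3, and in mouse renal pelvis it leaves waves that isradipine abolishes. Isradipine, though, also inhibits T-type channels. Rabbit urethra may differ, so test it.

Assign separate strips to nicardipine, isradipine, the T-type blocker TTA-A2 and time-matched vehicle. Step tenfold from 1 nM to 10 µM, waiting ten minutes and recording five each time. Submicromolar suppression by both dihydropyridines supports L-type dependence. If only isradipine works, write "isradipine-sensitive". A TTA-A2 effect implicates T-type channels without identifying isradipine's target, and persistent waves leave L-type involvement open.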